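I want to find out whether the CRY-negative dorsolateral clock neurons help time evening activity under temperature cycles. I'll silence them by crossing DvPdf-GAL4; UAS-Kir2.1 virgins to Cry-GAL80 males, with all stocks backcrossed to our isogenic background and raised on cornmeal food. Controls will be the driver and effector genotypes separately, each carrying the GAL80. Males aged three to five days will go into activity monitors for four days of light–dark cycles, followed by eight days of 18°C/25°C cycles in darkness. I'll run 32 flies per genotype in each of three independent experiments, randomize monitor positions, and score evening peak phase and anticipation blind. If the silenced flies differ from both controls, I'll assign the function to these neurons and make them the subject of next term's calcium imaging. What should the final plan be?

My conclusion depends on GAL80 confining Kir2.1 to the CRY-negative cells. DvPdf-GAL4 also drives strongly in the PDF neurons and reaches CRY-positive evening cells. If repression is incomplete, I risk partly silencing those too, and losing PDF output alone can advance evening activity. The experimental flies would then differ from both controls for the wrong reason. Neither control could expose this, because neither has driver and effector together, and three replicates would simply reproduce it.

Cry-GAL80 may well be adequate, but I don't know that it holds against this driver, particularly at 25°C, where GAL4 tends to be more active. The light–dark days offer a clue, since weak morning anticipation with an early evening peak would point towards the PDF cells. Normal behaviour there would be only partly reassuring, because a modest leak might matter only in darkness. I need to see where the channel is expressed.

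The other explanations worry me less. Backcrossing and the two controls cover background and insertion effects, while randomized positions cover incubator gradients. A startle at the temperature step could resemble an evening peak, but anticipation is measured before that step. Constitutive silencing could alter development, which limits what I can say about adult function but would still leave these cells worth imaging.

I'll run the cross and behaviour as planned, adding an expression check on about ten brains from experimental siblings kept through the same temperature cycles. I'll stain for PDF, CRY and the GFP tag on Kir2.1, using flies without GAL80 as the positive reference. If my Kir2.1 is untagged, I'll cross in UAS-GFP as a proxy. These neurons become next term's imaging subject only if the behaviour differs from both controls and expression is present in the CRY-negative dorsolateral cells but undetectable in the PDF and CRY-positive ones. If it leaks, I'll tighten the intersection first.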